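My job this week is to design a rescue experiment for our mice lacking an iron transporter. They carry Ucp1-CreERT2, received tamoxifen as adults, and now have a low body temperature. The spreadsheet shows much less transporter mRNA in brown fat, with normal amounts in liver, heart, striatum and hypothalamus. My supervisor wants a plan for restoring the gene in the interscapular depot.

This rescue assumes we know where deletion happened. Ucp1-CreERT2 can also recombine in a few choroid plexus cells despite normal mRNA elsewhere, and adding likely organs would still miss them. The evidence is only qualitative reporter labeling, so I should check. Before picking PCR samples, I will survey a Rosa26-tdTomato cross under our induction conditions, keeping the ventricles intact, then test labeled sites for our deleted allele. Deletion in the plexus would call for an independent driver before the rescue. Meanwhile, my plan will name that site as unexamined.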